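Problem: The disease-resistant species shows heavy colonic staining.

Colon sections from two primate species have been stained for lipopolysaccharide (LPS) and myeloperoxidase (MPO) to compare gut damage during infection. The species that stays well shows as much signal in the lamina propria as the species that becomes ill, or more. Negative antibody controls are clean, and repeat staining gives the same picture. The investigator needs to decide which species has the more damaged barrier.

Measure uninfected animals of each species, in every tissue examined, and judge infected animals only against their own species' range. Raw intensity cannot rank barriers, because it includes uptake, retention and resident cells. Healthy rhesus colon is almost free of MPO-positive cells. Healthy African green monkey colon has more MPO and LPS, overlapping some chronically SIV-infected rhesus, although its epithelium is whole.

Then work through these checks.

1. Run chronically infected rhesus tissue in the same batch as a positive control.
2. Quantify LPS-core and MPO in about 9–12 fields per animal at 200×, averaging 100 × positive area / tissue area. Compare any shift from baseline with the spread between animals.
3. Assess continuity on claudin-3 sections. Across three or four stitched lengths of epithelium at 100×, determine 100 × damaged length / total length.
4. Stain with polyclonal anti-E. coli. In green monkeys, expect little signal even where LPS is strong.
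5. Test a node far from the gut, such as the axillary, for LPS and E. coli. Both are nearly absent in green monkeys and can be plentiful in chronically infected rhesus.
6. Cross-check with plasma LPS, soluble CD14 and intestinal fatty acid-binding protein, ideally from the same animals.

If colonic signal is high but unchanged, the epithelium is continuous and the nodes are clean, record local containment. If signal has risen and there are both breaks and microbial products in distant nodes, record barrier failure. Check sampling dates too, since green monkey MPO rises briefly around days four to six of SIV infection while LPS stays level.

The evidence for the green monkey baseline is thin and limited to adult males of Caribbean origin. Diet, microbiota or staining batch may contribute, and no dependable conversion factor between species exists. Verify the pattern with your own controls, particularly in any other natural host. Within rhesus, rising LPS and MPO still point to damage.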